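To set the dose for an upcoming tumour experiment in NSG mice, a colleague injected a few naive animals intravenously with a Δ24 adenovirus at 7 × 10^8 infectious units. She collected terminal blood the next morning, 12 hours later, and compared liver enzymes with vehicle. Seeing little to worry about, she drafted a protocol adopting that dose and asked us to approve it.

Approval should wait for a cohort bled at both 12 and 48–72 hours, with vehicle controls and preset humane endpoints. Her sample addresses the early enzyme rise that accompanies capsid-associated Kupffer cell loss. Damage linked to viral gene expression in the liver comes later and can be severe enough to require euthanasia. Although certain Δ24 vectors cause just an early rise in BALB/c mice, that cannot be presumed for her vector or NSG animals. Experience differs across laboratories, so she should confirm the time course locally and judge the dose on both windows.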